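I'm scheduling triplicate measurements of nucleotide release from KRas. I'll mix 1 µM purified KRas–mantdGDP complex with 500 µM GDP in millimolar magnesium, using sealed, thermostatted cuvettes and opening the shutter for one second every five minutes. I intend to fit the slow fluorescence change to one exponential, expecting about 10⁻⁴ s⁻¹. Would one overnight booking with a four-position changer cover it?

Bleaching is the usual overnight worry, but your shutter limits each sample to under three minutes of light.

You are also assigning a slow phase to one process, and an omitted contributor could distort its estimate, much as unmodelled confidence can inflate the brain's apparent response to value. In KRas association experiments, that contributor is probably nucleotide-free protein slowly becoming able to bind. To affect fluorescence, though, it must go on to bind probe. Your protein starts loaded, and any that empties meets at least a 500-fold excess of GDP over probe. That route to a signal is absent.

One night is enough. The half-life should be about two hours, so run all three cuvettes for twelve hours and fit each with rate, amplitude and offset free.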